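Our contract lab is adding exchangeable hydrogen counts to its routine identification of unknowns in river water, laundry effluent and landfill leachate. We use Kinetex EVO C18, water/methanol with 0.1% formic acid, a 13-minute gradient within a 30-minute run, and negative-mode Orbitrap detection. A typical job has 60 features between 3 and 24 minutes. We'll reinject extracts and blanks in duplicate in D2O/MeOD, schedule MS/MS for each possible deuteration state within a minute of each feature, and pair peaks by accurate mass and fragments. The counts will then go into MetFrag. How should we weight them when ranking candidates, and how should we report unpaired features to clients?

How much a count deserves to weigh depends on whether you have paired the right peaks, and your one-minute window puts that at risk. The gradient lasts 13 minutes, yet features elute as late as 24, presumably during a strong-solvent hold. A rising gradient compresses small retention differences, whereas a hold lets them accumulate. Deuterated solvents alter partitioning and acid dissociation, so late compounds, including laundry surfactants, could plausibly move by more than a minute. I cannot predict the size of that shift, but such compounds would miss their MS/MS in both duplicates and appear to have vanished, or be paired with a neighbouring isomer. They should still be visible in the full scan.

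The deuterium itself is easier to account for. Ordinary formic acid at 0.1% and a small injection contribute very little hydrogen compared with the eluent. Source moisture can cause some back-exchange, and activated carbon positions can take up extra label, but scheduling every state should reveal these as mixed patterns. Deprotonation normally removes one exchangeable site, so the neutral count is the observed shift plus one. An unshifted sulfonate is therefore a successful pair, and you should check that MetFrag's ion setting does not apply this correction twice.

Even a correct count mainly separates functional groups and rarely distinguishes positional isomers. Using it as a hard filter would let one exchange error eliminate the true structure.

Run one deuterated full-scan injection first, search the whole chromatogram for each feature's possible masses, and centre the duplicate MS/MS windows on the times you find. In MetFrag, use count agreement as a soft score, starting at perhaps half the fragment score's weight, which is a judgement rather than a calibrated value. Rank features that remain unpaired without that term, and report them as "exchangeable hydrogen count not determined", stating whether the partner was undetected or ambiguous. Never report them as zero or as evidence that the original detection was false.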